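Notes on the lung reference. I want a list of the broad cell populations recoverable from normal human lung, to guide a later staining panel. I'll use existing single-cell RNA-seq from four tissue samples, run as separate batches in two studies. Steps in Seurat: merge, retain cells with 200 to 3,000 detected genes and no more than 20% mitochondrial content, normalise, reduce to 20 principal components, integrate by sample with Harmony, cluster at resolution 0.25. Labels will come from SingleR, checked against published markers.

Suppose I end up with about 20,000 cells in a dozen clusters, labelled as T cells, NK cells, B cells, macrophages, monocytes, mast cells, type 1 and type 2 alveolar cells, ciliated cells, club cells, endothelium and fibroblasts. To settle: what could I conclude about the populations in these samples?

The first question is whether the clusters could reflect sample origin. Four batches from two studies will differ in handling and depth, and Harmony may leave some of that behind. To overturn the list, however, those differences would have to imitate whole lineage programmes, such as CD3D with TRAC, or CLDN5 with PECAM1. Residual batch effects usually split one type into two similarly labelled clusters. Twelve distinct, expected identities at this coarse resolution, supported by markers in uncorrected expression, are very unlikely to arise that way. Tabulating clusters by sample will show how widely each is represented, although a cluster dominated by one sample may simply reflect an airway included in that piece.

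Ambient RNA could also mislead annotation, since SFTPC and SCGB1A1 transcripts readily spill into other droplets. This generally adds a weak background across clusters, and would matter only if a label rested on one such gene at low levels. Strong expression of several concordant markers answers that concern.

Selective recovery is the more substantial limit. Dissociation under-recovers fragile type 1 cells and matrix-embedded fibroblasts, the lower gene threshold can lose neutrophils, and the upper one can trim RNA-rich macrophages and epithelium. These losses could shift proportions severalfold, but they do not create the populations that remain.

The supported conclusion is that these samples, taken together, contain at least those twelve broad populations: six immune, four epithelial, endothelium and fibroblasts. That is a sound basis for the staining panel. Cluster sizes are not tissue frequencies, and unlisted types, such as dendritic, basal, lymphatic or smooth muscle cells, may have been merged or missed. Reasonable starting markers are CD3, NKp46, CD20, CD68, CD14, tryptase, RAGE, pro-SP-C, FOXJ1, SCGB1A1, CD31 and PDGFRα, respectively, with each validated on tissue and the overlapping myeloid markers read in combination.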